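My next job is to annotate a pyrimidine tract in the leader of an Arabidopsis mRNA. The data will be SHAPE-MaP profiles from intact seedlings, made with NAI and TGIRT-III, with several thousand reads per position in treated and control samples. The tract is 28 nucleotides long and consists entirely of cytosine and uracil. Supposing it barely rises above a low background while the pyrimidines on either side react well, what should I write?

The usual approach is to read a quiet stretch as paired or protected, and its weak spot with this reagent and enzyme is adenine. In seedling mRNA that base shows the smallest increase in mutation rate, though the evidence is limited and nobody knows why. For an adenine-rich tract, I would plot treated and control rates by base, check known unpaired adenines if they lagged, and see whether the dip remained without them.

This tract has no adenines, so their response can't contribute to its low signal. Excluding them would leave me with the same 28 positions. Coverage is ample, and the reactive pyrimidines nearby would show that the probe reached the transcript and that cytosine and uracil can report modification.

I'll subtract the control rates, normalize in the standard way, and compare the tract with its flanks. Because the probing is in living tissue, a bound protein could account for low reactivity as well as a helix could. I'll annotate the tract as paired or protected, with no adjustment for base identity.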